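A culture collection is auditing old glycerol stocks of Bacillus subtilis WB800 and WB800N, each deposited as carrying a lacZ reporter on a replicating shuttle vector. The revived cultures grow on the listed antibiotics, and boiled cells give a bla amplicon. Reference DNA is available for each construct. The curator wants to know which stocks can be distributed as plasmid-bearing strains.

Most people would approve every resistant, PCR-positive stock. Consider, however, where the template comes from:

Total bla = resident chromosomal copies + newly integrated copies + free plasmid copies.

The first term is already positive. Both hosts inherited a pBR322-type plasmid at ispA, bringing bla, ColE1, much of tetA and cat, the last broken by neo in WB800N. A band is therefore expected even when the final term is zero.

Resistance cannot isolate that term either, because the resident DNA lets a matching vector recombine its marker into the chromosome. The reporter can travel with it, so lacZ PCR is also inconclusive. How often this happens is not established.

The test must consequently depend on the plasmid being a separate molecule. Incubate cells with 1 mg/mL lysozyme for 30 minutes at 37 °C, miniprep them, and electrophorese intact and restricted samples against reference DNA. Approve stocks displaying free plasmid and the full digest pattern when the plasmid-free parent displays neither. Rebuilding doubtful stocks in KO7 removes both the resident template and this recombination target.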